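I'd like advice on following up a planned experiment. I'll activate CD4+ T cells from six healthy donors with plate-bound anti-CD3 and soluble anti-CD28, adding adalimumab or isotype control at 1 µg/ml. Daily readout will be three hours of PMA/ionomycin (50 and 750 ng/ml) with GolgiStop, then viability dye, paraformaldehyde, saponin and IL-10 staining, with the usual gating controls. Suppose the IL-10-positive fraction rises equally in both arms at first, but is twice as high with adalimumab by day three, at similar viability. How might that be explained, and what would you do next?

PMA and ionomycin bypass the T cell receptor, activating protein kinase C and calcium signalling, while GolgiStop traps the cytokine produced. The stain therefore identifies cells that the preceding culture has made competent to produce IL-10.

Could restimulation itself create your pattern? Both arms receive the same pulse every day, and three hours is too short for appreciable division or differentiation. A difference that appears only by day three must reflect something that changed in the cells during culture. The assay is a sound readout of IL-10-producing capacity.

The likeliest explanation is that **early IL-10 induction is largely independent of TNF, but TNF signalling later limits its maintenance or further increase**. Activated T cells make TNF and upregulate TNFR2, so this feedback would build over time, and adalimumab would interrupt it. If the control fraction falls while the adalimumab fraction holds, that favours maintenance. If both keep rising, it suggests additional induction or preferential expansion. Similar viability argues against a gross survival difference.

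I would first repeat the time course with a division-tracking dye and absolute counts, analysing donors as pairs. More IL-10-positive cells within each division would favour altered regulation over simple outgrowth. Measure IL10 mRNA and secreted IL-10 alongside, and co-stain for IFN-γ and IL-17 to see which subsets are involved.

Next, test the pathway using Fc-free certolizumab, selective TNFR1 or TNFR2 blockade, and added TNF, which should push IL-10 down if endogenous TNF is not already saturating. Adding adalimumab only after day one or two would locate the sensitive period. Finally, sort IL-10-secreting cells before the arms diverge and reculture them with or without adalimumab to test maintenance directly.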